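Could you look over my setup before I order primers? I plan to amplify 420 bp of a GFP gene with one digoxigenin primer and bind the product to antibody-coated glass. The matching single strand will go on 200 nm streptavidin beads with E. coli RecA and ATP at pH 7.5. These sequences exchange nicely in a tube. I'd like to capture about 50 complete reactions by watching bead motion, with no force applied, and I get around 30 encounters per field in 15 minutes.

Order a nested primer pair too. Your blunt amplicon will probably give almost no exchange on the surface at that pH, however well it behaves in solution. You want a 344-nucleotide outgoing strand centered on the 420-nucleotide digoxigenin strand, leaving 38 bases at each end free to pair with the invader.

Amplify each strand separately, with a 5′ phosphate on the unwanted strand's primer, and digest with lambda exonuclease. Gel-purify before and after annealing the target, so bare anchors cannot trap beads. Attach beads at the invader's 5′ end and preincubate with 2 µM RecA, 2 mM ATP and ATP regeneration.

Roughly one in seven encounters over 200 ms should withstand washing, and about two-thirds of those should move like full-duplex product. Budget 50 / (30 × 0.15 × 0.65), rounded up to 18 fields. The evidence behind those yields is limited, so recalculate after your first session.

Include ADP, heterologous and RecA-free chambers, and confirm displacement by bead release from the outgoing strand. If you specifically need blunt ends, switch to pH 6.5 and triple the recording.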